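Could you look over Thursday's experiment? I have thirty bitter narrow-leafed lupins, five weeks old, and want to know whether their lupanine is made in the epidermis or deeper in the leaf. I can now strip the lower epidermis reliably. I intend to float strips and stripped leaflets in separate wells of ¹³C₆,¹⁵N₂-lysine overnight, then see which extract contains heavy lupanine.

Reverse the order, feeding first and peeling at harvest. Floating lupin epidermis loses almost all its alkaloids within hours, so a major producer could look idle.

Stand whole leaves with their cut petioles in 5 mM labeled lysine. Peel at least three each at 0, 6, 10, 18 and 24 hours, freezing both fractions immediately. See which leads in labeled lupanine, both per milligram and as a share of total lupanine, and check that it did not simply receive more labeled lysine. Because rapid import remains possible, confirm with lysine decarboxylase qPCR on fresh fractions.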